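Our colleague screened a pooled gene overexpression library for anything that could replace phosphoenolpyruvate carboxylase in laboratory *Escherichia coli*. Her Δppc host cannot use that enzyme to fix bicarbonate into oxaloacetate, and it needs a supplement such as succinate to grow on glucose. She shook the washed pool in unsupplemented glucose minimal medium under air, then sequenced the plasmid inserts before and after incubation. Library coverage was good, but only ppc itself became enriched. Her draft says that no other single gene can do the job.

Enrichment data reveal only those genes that support growth at the substrate concentration in the flask. An enzyme that could replace Ppc with plentiful inorganic carbon may look just like an empty vector under air. Plausible substitutes, such as phosphoenolpyruvate carboxykinase or malic enzyme, normally release carbon dioxide and may need much more of it to run the other way. Recovering ppc shows only that the conditions suit the native enzyme. She should therefore increase the inorganic carbon before building a larger library or sequencing more deeply.

1. Divide the pool among air and several higher carbon dioxide levels, such as 5%, 10% and 20%, with bicarbonate adjusted to hold the pH steady. Go only as high as the wild type tolerates. Maintain the gas supply, since bicarbonate escapes as carbon dioxide from open flasks. Include a salt-matched control under air.
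2. Use equal washed inocula and an empty-vector control. Leave out the ppc clone if possible, because it will swamp weak competitors. Incubate for at least eight days and sample both early and late.
3. Compare insert frequencies with the starting pool at each level. Sequence the genomes of recovered clones too, checking depth for amplifications that could have contributed.
4. Put each candidate plasmid and any host mutations into a fresh background, individually and in combination. Measure growth rate across the series beside the wild type. Growth of a finished strain under air would not show that the first screen could have found it.
5. Repeat the successful selection with the candidate gene removed from both library and chromosome. Loss of rescue shows dependence on that route under those conditions.

This reasoning comes from an ammonium bypass in another species, so her series must establish whether it applies here. It will fail if another step limits growth or no enzyme can carry the reaction. Meanwhile, the draft should say that no substitute was detected under air.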